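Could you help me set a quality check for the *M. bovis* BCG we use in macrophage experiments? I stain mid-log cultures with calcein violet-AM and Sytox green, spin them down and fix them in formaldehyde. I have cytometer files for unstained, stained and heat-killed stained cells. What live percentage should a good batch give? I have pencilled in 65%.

Your signals arise when esterases trap calcein and damaged membranes admit Sytox. Calcein crosses the waxy envelope well and both stains withstand fixation, so 65% would pass tired cultures. Expect about 90–95% calcein-only and 0–5% Sytox-only.

Set the calcein threshold on unstained cells, but draw the Sytox boundary around the entire stained, untreated live cluster. Otherwise its background fluorescence counts as damage.

This expectation is borrowed from *M. tuberculosis* H37Rv, so confirm it in BCG with fresh cultures and known live/killed mixtures before choosing your pass mark.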